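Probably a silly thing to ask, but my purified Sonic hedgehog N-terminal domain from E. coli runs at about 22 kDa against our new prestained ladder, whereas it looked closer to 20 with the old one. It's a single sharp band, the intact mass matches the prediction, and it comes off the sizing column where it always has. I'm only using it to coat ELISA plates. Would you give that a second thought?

No, go ahead and coat your plates. The dyes on prestained markers alter their migration, so a 2 kDa disagreement between ladders is routine. Your intact mass is far more accurate than either ladder, and the sharp band and unchanged elution support it. Just note the new ladder and apparent size in your records so the shift doesn't surprise the next person.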